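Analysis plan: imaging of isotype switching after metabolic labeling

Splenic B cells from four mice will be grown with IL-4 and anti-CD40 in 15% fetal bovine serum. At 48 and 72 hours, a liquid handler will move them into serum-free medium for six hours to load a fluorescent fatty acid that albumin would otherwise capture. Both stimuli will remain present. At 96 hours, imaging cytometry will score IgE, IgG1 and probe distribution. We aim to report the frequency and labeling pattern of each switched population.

The loading schedule is expected to depress IgE frequency, because it withdraws serum glucocorticoids that promote IgE switching. IgG1 is largely insensitive to this withdrawal and will not serve as evidence that loading is harmless.

We will therefore supplement both loading periods with corticosterone, which adds no protein. Cells from each mouse will first be divided among continuous serum, unsupplemented loading, and loading with several steroid concentrations around 100 ng/mL (about 290 nM), an effective but unoptimized dose. Washes and solvent will be identical, and all wells will return to serum medium afterward.

Before imaging, receptor-bound IgE will be removed with 0.1% trypsin for one minute. Cells will be quenched with cold serum, fixed and stained intracellularly.

For each mouse, IgE-positive percentages will give:

Recovery = (supplemented − unsupplemented) / (continuous serum − unsupplemented).

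The main analysis will use the concentration with recovery closest to one. Higher values indicate that the steroid has pushed switching above baseline. Both isotypes will be reported for all three conditions.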